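Can a safeguard be judged while it has nothing to do? Mammary cells carrying growth-promoting genes can form colonies in richly supplemented agar despite the tumour suppressor p53, so removing it seems inconsequential. Three days without supplements reveals its restraint, possibly by creating the stress it answers. Protective parts are generally undervalued by tests that leave them idle.

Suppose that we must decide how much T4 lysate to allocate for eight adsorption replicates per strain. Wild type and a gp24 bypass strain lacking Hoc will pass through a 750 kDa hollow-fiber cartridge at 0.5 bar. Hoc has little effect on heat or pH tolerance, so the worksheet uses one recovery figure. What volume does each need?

That figure rests on tests without flow, which may leave Hoc as idle as p53 in supplemented agar. Pumping, like withdrawal, introduces a new demand, so the worksheet probably promises more mutant replicates than we can supply.

T4 lacking both gp24 and Hoc can lose infectivity in hollow fiber even at low pressure. No transferable loss figure exists, so allocate from measurement.

1. Assign this strain to gravity size exclusion in the final buffer, allowing for dilution.
2. On an aliquot, measure recovery as output titer times volume over input titer times volume.
3. Divide the infectious phage needed for eight replicates by that recovery and by the lysate titer to get the volume.
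4. Permit hollow fiber only after repeated pilots beside wild type, with unpumped controls, deliver enough.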